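A haematologist would naturally assume that gentle mixing preserves blood. In citrate tubes, however, platelets gradually clump on the rotator and escape being counted, so that after a few hours a healthy person can appear short of them.

A muscle physiologist might equally trust the cold. Yet unphosphorylated troponin, introduced into heart tissue overnight, can end up unexpectedly phosphorylated, probably by enzymes remaining there. The mechanisms differ, but neither sample stays as it began.

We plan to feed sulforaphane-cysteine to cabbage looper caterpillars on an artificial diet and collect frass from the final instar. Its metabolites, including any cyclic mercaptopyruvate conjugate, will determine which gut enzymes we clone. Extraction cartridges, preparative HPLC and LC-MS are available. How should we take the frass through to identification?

Any workup gives metabolites time to react, shifting the mixture towards later forms. In beetle extracts, a 4-amino analogue falls, as free platelets do, while spontaneously yielding the mercaptopyruvate conjugate, which rises like phosphorylated troponin. Isolating that product therefore doesn't prove transamination. Suspect the same in caterpillars, and check before choosing aminotransferases.

1. Run fresh crude extract by LC-MS, with precursor-free diet controls. Seek an earlier peak 0.984 Da below the product.
2. Reanalyse after each cleanup step. That peak shrinking as the product grows would reveal conversion.
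3. Feed conjugate made with [¹³C₃,¹⁵N]cysteine. If the lighter compound gains four daltons, it retains cysteine's nitrogen, so prioritise enzymes that oxidise amino groups.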